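A gel band shift is meant to show how much SpyCatcher protein has bonded to its partner, SpyTag, at a chosen moment. Leftover partners can apparently keep joining in stored samples even after boiling in detergent, possibly because SpyCatcher refolds. A postponed gel then overstates the coupling.

Plasma profiling is meant to show which products of a radiolabelled drug circulate. During lengthy extraction a fragile metabolite can vanish, probably by decaying into another that retains the label, so recovery still looks good. Each method is trusted to describe the moment of sampling, but includes whatever chemistry happens afterwards.

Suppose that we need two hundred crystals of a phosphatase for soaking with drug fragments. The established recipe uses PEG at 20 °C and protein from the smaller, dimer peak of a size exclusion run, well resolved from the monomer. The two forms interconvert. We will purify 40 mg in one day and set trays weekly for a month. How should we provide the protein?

Here too, time passes between defining a sample and using it. Free and paired subunits correspond to the unjoined and joined Spy partners, and protein concentration, like radioactivity, stays reassuringly constant. Because this pairing is reversible, there are two errors to foresee. The first run may undersell the dimer supply, and a refrigerated dimer pool will gain monomer, so later trays may fail and the PEG be blamed.

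Use the delay before the final separation, where it can make the minor dimer predominant within days. Keep up to half the preparation at 4 °C and several mg/mL, checking it daily for three days or more. Fractionate at the plateau, or sooner if aggregates grow. Do not add back monomer to stretch the supply, since only fresh dimer may crystallize. Set that week's trays at once, flash-freeze small aliquots for the others, and verify a thawed one on the column.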